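Dear colleague,

Subtracting fresh rock's extraction yield is supposed to isolate the products of weathering. It can instead give a negative answer, probably because freshly crushed surfaces dissolve so readily, and the geologist then misses minerals that really formed.

A uniform bath of attractant is supposed to give migrating immune cells no direction. They can drift anyway, possibly because their gel binds attractant unevenly, and subtracting this hides some true steering. Neither zero is really zero.

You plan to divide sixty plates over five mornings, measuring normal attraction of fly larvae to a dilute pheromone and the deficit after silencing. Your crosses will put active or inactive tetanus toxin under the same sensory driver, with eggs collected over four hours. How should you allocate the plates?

Before counting replicates, notice that your reference has also been treated. Like the fresh rock and the uniform bath, it may carry part of the effect. Thirty plates per cross could then give you a very precise underestimate of both quantities.

Inactive toxin can itself reduce attraction to somewhere between non-expressing and silenced levels, possibly through indirect toxicity. So each morning, run three plates apiece of active-toxin, inactive-toxin, driver-only and baseline larvae, the last carrying UAS-TNT and the driver's empty landing site in a matched background. Add mornings if the intervals remain wide, because a nonsignificant difference won't establish equivalence. Use the baseline for normal attraction, and present the inactive-toxin mean as a value that may fall short of it.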